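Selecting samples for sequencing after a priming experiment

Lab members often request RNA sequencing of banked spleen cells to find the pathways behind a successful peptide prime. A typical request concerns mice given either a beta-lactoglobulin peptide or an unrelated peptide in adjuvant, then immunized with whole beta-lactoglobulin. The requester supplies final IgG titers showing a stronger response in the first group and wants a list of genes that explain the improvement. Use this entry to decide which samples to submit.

1. **Look for a concurrent adjuvant-only group before submitting anything.** Unrelated peptides can depress later titers roughly threefold, even without homology or early immunogenicity. Sequencing just the two peptide groups could then attribute the control's effects to the test peptide.

2. **If that group is missing, repeat the immunization with all three.** Existing titers establish only a difference. Evidence on suppression is too slight to predict it or adjust for it.

3. **Determine which group shifted.** Fit an ANOVA to log10 titers, obtain Tukey intervals for every pair, and calculate fold changes as 10^difference. This divides the original gap into test enhancement and control suppression.

4. **Choose samples accordingly.** If the test group exceeds both others, sequence all three to study enhancement. If it matches adjuvant alone and the control is lower, the comparison to pursue is control against adjuvant alone. Postpone sequencing when intervals are too wide to decide.

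5. **Attach endpoint peptide ELISAs and antigen-specific cytokine results.** Include the control peptide, since responses to it can develop late and affect how the gene list is interpreted.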